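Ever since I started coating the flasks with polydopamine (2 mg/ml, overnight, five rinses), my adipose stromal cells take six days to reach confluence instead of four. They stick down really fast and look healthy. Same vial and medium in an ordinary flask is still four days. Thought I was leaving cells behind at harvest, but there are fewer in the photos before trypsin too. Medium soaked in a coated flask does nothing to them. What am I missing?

My best bet is that the coating itself is slowing division. On plastic that already supports growth, an overnight polydopamine coat can speed attachment yet leave fewer, healthy cells within one to three days. The effect needs contact, which fits your inactive soaked medium, so more rinsing is unlikely to help. Your photos also argue against harvest losses. Results vary between labs, so confirm it in your cells.

There are three possibilities worth separating:

1. Most likely, the cells are dividing more slowly on the film. You would see similar or higher starting numbers but less EdU incorporation. Try a thinner film, using fresh dopamine at 0.5 to 2 mg/ml in 10 mM Tris, pH 8.5, for 30 to 60 minutes, or graft collagen onto the coating. Serum in the medium is no substitute.
2. They may lag initially and then grow normally. The growth curves would become parallel on a log scale. Seed more densely.
3. Some may attach and then die, leaving healthy-looking survivors. A day 1 live/dead stain would show this. Use the thinner film, and coat surfaces upright so that aggregates don't settle on them.

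Run one plate comparing uncoated, one-hour and overnight coatings. Count nuclei at 4 hours and on days 1, 2 and 4, with an EdU pulse on day 2. Avoid relying on MTT, since polydopamine can interfere and a lower signal can't distinguish slower division from death.

For routine expansion, go back to ordinary flasks and coat only for experiments that need it.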